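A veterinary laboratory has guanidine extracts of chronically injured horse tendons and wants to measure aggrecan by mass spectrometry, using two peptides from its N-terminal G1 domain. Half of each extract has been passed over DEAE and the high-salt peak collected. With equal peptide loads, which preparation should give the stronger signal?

Measure G1 in the unfractionated extract. Remodelling cleaves G1 from the glycosaminoglycan-bearing region, so it elutes before the high-salt peak.

Suppose an extract contains G1 amount G in total protein P. The peak recovers fG and pP. At equal loading and comparable response, signal follows G1 per unit protein, giving:

peak/extract ≈ (fG/pP)/(G/P) = f/p.

Keeping, say, 20% of protein but 10% of G1 therefore halves the signal. Meanwhile, C-terminal G3 that retains chains may rise, leaving summed aggrecan flat. Cleavage varies between tissues, so compare both preparations by domain in a few tendons.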